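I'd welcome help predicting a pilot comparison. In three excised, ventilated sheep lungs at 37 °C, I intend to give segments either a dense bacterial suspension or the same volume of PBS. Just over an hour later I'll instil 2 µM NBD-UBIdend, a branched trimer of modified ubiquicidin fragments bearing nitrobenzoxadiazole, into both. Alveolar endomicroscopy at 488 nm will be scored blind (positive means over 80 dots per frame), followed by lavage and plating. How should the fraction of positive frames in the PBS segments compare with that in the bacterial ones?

Let's follow what could make a dot in a segment without bacteria. NBD is dim in water and bright in hydrophobic surroundings, so surfactant is our first suspect. It offers plenty of lipid, including some anionic phosphatidylglycerol. But it is mostly zwitterionic phosphatidylcholine, whereas our strongly cationic, three-armed peptide favours densely anionic bacterial surfaces. We might get some haze from surfactant films and a few bright aggregates. To spoil the comparison, we would need more than 80 bacteria-like dots in frame after frame, or enough uptake to starve the bacteria of probe. Neither is likely with multivalent binding and a dense inoculum.

Next we take the vehicle, tissue and light. PBS dilutes the lining fluid and can leave bubbles, but these look like large rings and occur in both groups. Elastin fluoresces at 488 nm as strands, and any fluorescent macrophages are much larger and fewer than the dots we need. Neither should regularly cross our threshold.

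Could we lose the bacterial signal instead? An hour in an excised lung allows little clearance of a dense suspension, the probe goes in afterwards, and branching and modification should help it survive proteases during imaging. Lavage comes last, so it cannot wash away our targets.

We should therefore expect a much lower positive fraction in the PBS segments, at or near zero, against a substantial fraction, probably most frames, in the bacterial segments. Patchy delivery will leave some inoculated fields negative, and plating should confirm the separation between segments.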